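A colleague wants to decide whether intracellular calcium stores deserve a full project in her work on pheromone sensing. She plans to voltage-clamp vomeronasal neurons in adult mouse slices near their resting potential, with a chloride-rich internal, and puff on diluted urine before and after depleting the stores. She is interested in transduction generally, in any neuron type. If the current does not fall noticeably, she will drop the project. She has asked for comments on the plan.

Each amplitude in this experiment is a small evoked deflection read against a noisy holding current. In mice missing one or both copies of the type 3 InsP3 receptor gene, 1:100 urine gives roughly 3 pA at −70 mV. At that size, a 20% reduction is under 1 pA, and a real contribution from stores is easily mistaken for none.

In the same mice, 10 nM estradiol disulfate (E1050) gives several hundred picoamperes in responsive apical neurons. Her mice may show the same advantage.

She should keep her internal, hold apical cells at −70 mV, and apply vehicle followed by five 5 s E1050 pulses at 4 min intervals. That tells her the hit rate, amplitude, scatter and rundown. With enough large, stable responders, she then depletes stores and calculates 1 − I(after)/I(before) for each cell, since amplitudes differ greatly between cells. Vehicle-treated cells followed for the same time will show how much is lost anyway.

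My recommendation is to try E1050 first, and not to abandon the project over an unchanged urine response.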